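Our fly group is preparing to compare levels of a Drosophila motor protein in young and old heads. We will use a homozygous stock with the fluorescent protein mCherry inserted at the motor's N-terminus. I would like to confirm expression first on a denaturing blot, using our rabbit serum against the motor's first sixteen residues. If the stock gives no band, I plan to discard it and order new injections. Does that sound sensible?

Keep the flies until a second antibody has examined them. In Plasmodium falciparum, serum against the C-terminal tail of the protein MTRAP gives no fusion band on denaturing blots when the degradation tag DDtm is attached there, even though the fusion is made. Should mCherry have that effect on your serum, you would discard a good stock.

Run untagged and tagged head lysates together on two blots. Probe one with your serum and the other with anti-mCherry. Confirm that the serum detects the untagged motor, then seek a band about 27 kDa heavier, found only in tagged flies.

If both reagents show it, either suits your age comparison. If only anti-mCherry does, use that. If only the serum does, verify the band with an antibody against a distant part of the motor.

"Is anti-mCherry bound to find it in my flies?"

No, it is simply the first thing to try, so include a known mCherry-positive lysate. If that control works and neither blot shows your fusion, check the insertion and its transcript before ordering injections.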